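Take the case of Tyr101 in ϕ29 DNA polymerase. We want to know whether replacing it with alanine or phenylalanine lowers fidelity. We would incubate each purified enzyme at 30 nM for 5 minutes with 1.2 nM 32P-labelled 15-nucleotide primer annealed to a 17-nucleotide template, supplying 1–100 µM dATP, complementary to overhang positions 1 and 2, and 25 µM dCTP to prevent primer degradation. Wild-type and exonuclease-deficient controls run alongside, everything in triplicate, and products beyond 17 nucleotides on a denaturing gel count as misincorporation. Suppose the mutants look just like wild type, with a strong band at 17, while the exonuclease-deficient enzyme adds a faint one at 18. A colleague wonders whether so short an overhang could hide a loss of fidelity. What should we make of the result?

Let's follow one polymerase through the five minutes. It binds the 15-mer and sees two template bases, both T. We have supplied dATP, so it adds one correct A, then another, and reaches 17. Could a mutant struggle so much with this short overhang that it never gets the chance to err? The strong 17 band argues against that, since both mutants fill it as well as wild type does at this time point.

But now look at what the enzyme faces for the rest of the incubation. It is sitting at a blunt end, with no template base left to misread. It can dissociate, rebind, or remove and replace the last nucleotide. Occasionally it may add an untemplated nucleotide, usually A, which an active exonuclease promptly removes. That explains the faint 18 band appearing only with the exonuclease-deficient enzyme. The control seems to show that we can detect misincorporation, but it is reporting blunt-end addition.

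Could we see real errors at the two templated positions? The enzyme might insert C opposite T, but correct dATP is competing, and any surviving error would still give a product of 16 or 17 nucleotides, which we don't score. Even a large loss of base selectivity could therefore leave this gel unchanged.

So our colleague is right that the substrate could hide a loss of fidelity, because it ends just where the test should begin. We can say that the mutants fill two positions and accumulate no detectable untemplated product, but their fidelity remains unmeasured. We should use a longer template, such as a 21-mer with TT followed by non-T bases, choosing position 3 so that neither dATP nor the protective dCTP pairs with it, meaning A or C. Extension beyond 17 then requires a true mismatch, and we can compare it across the dATP titration. To separate insertion selectivity from proofreading, we would also test the substitutions in the exonuclease-deficient background.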